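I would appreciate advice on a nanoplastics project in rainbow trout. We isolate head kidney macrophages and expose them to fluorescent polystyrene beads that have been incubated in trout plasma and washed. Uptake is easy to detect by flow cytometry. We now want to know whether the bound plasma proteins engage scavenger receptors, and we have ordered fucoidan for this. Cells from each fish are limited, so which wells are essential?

Reserve four per fish: pristine and plasma-coated beads, each with vehicle or saturating fucoidan, plus bead-free blanks for both treatments. Wash the cells and exclude serum.

The pristine pair matters because fucoidan can itself promote uptake, disguising inhibition. It does so with protein-free polymersomes in a mouse macrophage line. Trout cells may differ, and beads that bind the receptors directly could show a decrease instead.

After blank subtraction, calculate each bead type's fucoidan-to-vehicle fold change in median fluorescence. Judge protein recognition by whether the coated fold change falls reliably below the pristine one across fish.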